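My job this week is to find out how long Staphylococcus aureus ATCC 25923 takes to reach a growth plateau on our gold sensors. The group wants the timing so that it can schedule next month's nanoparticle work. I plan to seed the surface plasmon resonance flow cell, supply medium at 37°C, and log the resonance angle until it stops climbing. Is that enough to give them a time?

Calling the first brief pause a plateau would give them too early a time, so I need a sustained level stretch. The choice of angle itself looks sound.

I would worry about it if I were comparing coated ceria-silica particles just after injection. Then the angle falls for about eight hours whatever their charge, and minimum reflectivity is the useful early signal. But this week's flow cell contains only bacteria and medium. The angle rises as mass builds up on the sensor and then levels off, which is exactly the event I have been asked to time.

I will hold temperature and flow steady, take a baseline in medium, and fit the angle in each scan after seeding. Then I will plot its change against time and find where the slope settles to about the baseline drift and stays there for a few hours. That describes the layer next to the gold, which is the baseline the group needs.

I will use the angle and report the start of that level stretch.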